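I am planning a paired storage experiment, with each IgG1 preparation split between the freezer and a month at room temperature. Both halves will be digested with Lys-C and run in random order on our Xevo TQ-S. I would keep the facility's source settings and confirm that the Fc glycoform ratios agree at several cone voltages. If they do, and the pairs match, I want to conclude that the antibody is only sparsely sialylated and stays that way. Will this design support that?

It won't establish that sialylation is low. In-source fragmentation could strip sialic acid from both halves of every pair, and neither pairing nor randomizing would reveal it. My cone check wouldn't either. With this peptide and instrument, fragmentation barely responds to cone voltage or offset over sensitivity-tuning ranges. It drops when desolvation temperature and gas flow come down, with capillary voltage having a smaller effect.

I need to see the loss itself. With the native smaller form chromatographically resolved, I'll integrate a sialylated parent, P, and the signal one sialic acid lighter at the same retention time, D. Then F = D/(D + P). I'll inspect the other smaller glycoforms there too.

Since our LC method is our own, I'll first run one digest in triplicate three ways: unchanged, with only cone and offset reduced, and with only heat, gas and capillary voltage reduced. If the last lowers F, as I expect, I'll optimize those three together while following parent signal, adding cone and offset if they also help. I'll queue the pairs once the losses are negligible.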